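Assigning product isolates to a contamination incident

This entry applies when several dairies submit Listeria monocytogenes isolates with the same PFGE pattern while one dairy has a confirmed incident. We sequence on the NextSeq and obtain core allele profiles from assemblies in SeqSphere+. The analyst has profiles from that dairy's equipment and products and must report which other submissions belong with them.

1. Treat small distances as inconclusive, because an unconnected dairy's isolate can be nearer to incident isolates than some are to each other.
2. Run neighbor joining on the profiles, ignoring missing loci pairwise, and root on a related outgroup. This accommodates unequal rates, whereas UPGMA may join an outsider ahead of a divergent member.
3. Assign submissions provisionally by whether they fall in the incident clade, since this reflects shared descent.
4. Always verify with whole-genome MLST or SNPs and supply records, because very few core loci may define the boundary.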